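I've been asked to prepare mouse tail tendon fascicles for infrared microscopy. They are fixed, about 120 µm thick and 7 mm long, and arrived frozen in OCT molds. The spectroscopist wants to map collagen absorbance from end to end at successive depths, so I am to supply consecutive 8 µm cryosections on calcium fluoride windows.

Over 7 mm, a one-degree incline equals the fascicle's entire thickness. I could align the molded face perfectly and still get only fragments, so I'll give the fascicle a new foundation.

I'll section bare OCT on the chuck until it is flat, then leave the head angle alone and mark the chuck's rotation. I'll pare the cold fascicle out, lay it fully against that surface, and quickly freeze it in with chilled OCT. Returned to the mark, it should lie in the cutting plane. A spare will show whether this handling alters the spectra.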